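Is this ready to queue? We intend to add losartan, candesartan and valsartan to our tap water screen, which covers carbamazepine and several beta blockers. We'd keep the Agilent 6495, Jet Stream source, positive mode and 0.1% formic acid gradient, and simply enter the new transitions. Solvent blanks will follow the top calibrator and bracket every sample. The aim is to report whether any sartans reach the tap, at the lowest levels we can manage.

Carryover is the standard fear at these levels, but your bracketing blanks would expose it.

I'd hold off for another reason: a new chemical family is inheriting conditions that were established for others. An additive's success with existing targets says little about newcomers, because its influence on electrospray varies so much by class. Your sartans will probably give tidy calibration lines in formic acid, yet at perhaps a tenth of the available response. You could report nondetects for water in which this instrument can measure them.

Replacing the acid with 1 mM ammonium fluoride increases [M+H]+ roughly tenfold for most sartans on a Jet Stream. That is an empirical figure, thinly documented and without a known cause. It is also selective, with negative-mode herbicide and perfluorinated acids moving only 20–40%, so assume no benefit for your current drugs.

Before queuing, run the full mixture at 5–10 ng/mL, in replicate 2 µL injections, under both additives. Flush thoroughly between them and open the windows, as the pH change will move peaks. Compare mean areas and the weaker transitions' signal-to-noise compound by compound. If the gain holds, measure the sartans in fluoride, retaining a formic acid run for any older targets that suffer.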